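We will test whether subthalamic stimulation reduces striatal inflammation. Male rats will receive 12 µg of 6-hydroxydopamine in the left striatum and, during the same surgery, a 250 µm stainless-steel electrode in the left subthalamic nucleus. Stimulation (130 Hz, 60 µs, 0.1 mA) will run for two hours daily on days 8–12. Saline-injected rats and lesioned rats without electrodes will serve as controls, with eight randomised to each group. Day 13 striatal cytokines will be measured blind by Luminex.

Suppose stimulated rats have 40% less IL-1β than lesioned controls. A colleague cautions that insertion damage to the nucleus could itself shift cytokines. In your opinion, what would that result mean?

Let's write down what separates our two lesioned groups. One receives ten hours of current, but it also carries an electrode for thirteen days. The saline group doesn't separate those effects.

Is the implant big enough to matter? The rat subthalamic nucleus is roughly a millimetre across and only a few hundred micrometres thick, so a 250 µm electrode and its glial scar disturb a substantial part. Stainless steel can add injury by corroding under pulsing.

We might expect damage only to raise IL-1β, making our result conservative. But we are sampling the striatum, millimetres away. Subthalamic damage can reduce glutamatergic drive to the nigra, potentially limiting degeneration and the accompanying striatal inflammation. That is also a route proposed for stimulation, and the implant has an eight-day head start while the toxin injury develops. It could plausibly supply much of a 40% fall.

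So our colleague's concern holds. We could conclude that implantation plus stimulation lowers IL-1β, but couldn't assign the effect to the current. We need lesioned rats implanted and tethered identically with the stimulator off, plus histology of the tip sites. Lower IL-1β than in those shams, with comparable tissue damage, would support an effect of stimulation itself.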